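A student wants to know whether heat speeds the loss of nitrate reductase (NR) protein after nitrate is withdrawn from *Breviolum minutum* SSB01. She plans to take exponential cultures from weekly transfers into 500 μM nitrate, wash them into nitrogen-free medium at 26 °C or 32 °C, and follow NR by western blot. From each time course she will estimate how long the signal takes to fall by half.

**1. What does her estimate depend on, and will these cultures provide it?**

It depends on a starting band strong enough to follow downwards. Routine SSB01 cultures give faint, inconsistent or absent bands, exponential growth notwithstanding. Dividing later signals by a starting value near background produces meaningless ratios, and two empty time courses would say nothing about heat. Nor would the empty lanes alone demonstrate a bad blot or an inability to assimilate nitrate.

**2. How should she obtain the starting material and run the experiment?**

She should keep replicate cultures in nitrogen-free f/2 for four days, then supply 500 μM nitrate at 150 μmol photons per square metre per second. Light strengthens the response, and ammonium must be omitted because a half-ammonium supply leaves NR near baseline. Samples taken at three and six hours reproducibly show a band near 110 kDa in this strain.

Having chosen the stronger time, she should induce fresh cultures at one common temperature and leave them in nitrate until that moment. She then takes a starting sample, washes out the nitrate and divides each culture between the two temperatures. Early samples should be closely spaced, because the band vanishes within six hours without nitrate. Each blot needs equal protein loads, purified plant NR and a cytochrome f loading control, and failure of either control calls for troubleshooting.

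**3. How does she reach an answer about heat?**

Working within the linear range of detection, she subtracts background, corrects for loading and divides each NR signal by its starting value. A total protein stain will show whether cytochrome f remains a fair reference at 32 °C. She then finds when each curve crosses 0.5. Because the preparation alters nutritional state, she should compare those times across replicates and report them as the effect of heat on NR loss in starved, nitrate-induced cells.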